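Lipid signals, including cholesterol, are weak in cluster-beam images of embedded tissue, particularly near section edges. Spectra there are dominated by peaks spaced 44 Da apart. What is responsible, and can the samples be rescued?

The culprit is almost certainly polyethylene glycol from the embedding medium, usually OCT. It smears across the tissue during cutting or spreads on thawing, then covers the lipids and suppresses their ionisation. A spacing of 44.026 Da and a matching spectrum from medium beside the section will confirm it. If bare substrate far from the section shows the series too, check slides and handling materials for contamination.

OCT is water soluble, so rescue is often possible. Dip a dried spare section in ice-cold 150 mM ammonium formate two or three times for about 15 to 30 seconds each, using fresh solution, then drain and dry promptly. Compare m/z 369 and 184 with an unwashed neighbour. Expect to lose small metabolites, treat all groups identically, and avoid alcohols, which extract lipids.

A thin film can instead be removed by brief cluster sputtering until the polymer signal levels off, although this also changes the surface cholesterol signal. Failing that, analyse only the clean interior. If the medium was a PEG wax infiltrated through solvents, the lipids are probably already lost.

For remaining blocks, trim away the medium and recut with a fresh blade. In future, freeze tissue unembedded and attach it by its base only, or use 2% carboxymethylcellulose or 10% gelatin when support is essential.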